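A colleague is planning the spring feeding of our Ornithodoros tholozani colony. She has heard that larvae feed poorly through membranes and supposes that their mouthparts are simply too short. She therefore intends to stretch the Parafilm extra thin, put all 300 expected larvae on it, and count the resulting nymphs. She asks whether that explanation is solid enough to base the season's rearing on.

A quick reading of her counts would mistake a possible cause for an established one. If few larvae fed, she would conclude that the film was still too thick and keep thinning it while the colony stalled. Small size may be responsible, but so may an unsuitable film material or absent attachment cues, and stretching addresses only the first.

Immersion sidesteps all three. Larvae of this species engorge directly in blood and later moult, with deaths averaging below a tenth. This shows that it is usable, without proving it better. The poor record of membranes comes from bench experience, in which duration, temperature and tick stock could also account for the difference.

She should distribute larvae aged 14–32 days among 1.5 mL tubes, five to each 100 µL of heparinized bovine blood, and incubate them overnight at 35°C. After three washes in phosphate-buffered saline and drying, she should follow moults per larva exposed. My recommendation is to base the season on immersion and keep Parafilm for the nymphs and adults.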